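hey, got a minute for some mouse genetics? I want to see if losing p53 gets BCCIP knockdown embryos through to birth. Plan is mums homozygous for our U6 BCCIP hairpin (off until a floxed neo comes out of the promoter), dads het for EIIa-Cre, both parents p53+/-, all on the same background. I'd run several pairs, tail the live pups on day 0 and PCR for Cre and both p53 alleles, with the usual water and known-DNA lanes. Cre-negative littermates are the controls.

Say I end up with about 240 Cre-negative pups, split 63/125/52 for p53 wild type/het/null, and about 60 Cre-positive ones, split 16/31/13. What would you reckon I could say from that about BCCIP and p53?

Every pup gets one hairpin copy from mum, and half should get Cre from dad. So 240 Cre-negative pups implies about 240 Cre-positive ones if knockdown were harmless. With 60, you're missing roughly three quarters of them.

Could Cre itself cause that shortage? It would have to kill most of its carriers, or pass to only one pup in five. EIIa-Cre is a standard deleter whose carriers are viable and breed at roughly Mendelian ratios, so any small cost of the transgene falls far short of your deficit. Switching on the hairpin is the sensible explanation.

For rescue, compare Cre-positive with Cre-negative pups within each p53 genotype. You get 16/63 for wild type, 31/125 for hets and 13/52 for nulls, which is about 25% survival every time. The slight shortage of nulls appears in both groups and fits chance or the usual loss of some p53-null embryos to exencephaly. Full rescue would have given you around 52 Cre-positive nulls, making them about half of all your Cre-positive pups. You have 13, just what you'd expect with no rescue, although counts that small could hide a partial effect of up to roughly twofold.

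The 60 survivors aren't surprising, since EIIa-Cre often recombines mosaically and they may well have kept enough BCCIP to get through. Counting at birth also leaves open whether p53 loss lets the others live a few days longer in the womb.

I'd say that activating the BCCIP knockdown kills about three quarters of embryos before or around birth, and that losing one or both copies of p53 doesn't detectably rescue them. The lethality doesn't require p53.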